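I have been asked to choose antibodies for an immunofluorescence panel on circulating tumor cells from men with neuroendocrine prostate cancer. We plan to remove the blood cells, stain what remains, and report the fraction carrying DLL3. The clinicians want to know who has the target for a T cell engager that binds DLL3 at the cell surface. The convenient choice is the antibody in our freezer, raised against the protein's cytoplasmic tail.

I should run a validated extracellular DLL3 antibody beside our tail antibody before settling the panel. Ours reports a site inside the cell, and the drug needs one outside.

In small cell lung cancer, low tail scores usually predict progression on tarlatamab, yet a tumor can respond despite plentiful negative circulating cells. The likelier explanation is that altered splicing spoils the stain's site and spares the drug's, though the sampled cells might instead be poor in DLL3 while deposits have enough. In prostate cancer, a similar mismatch is something to look for.

I'll compare the antibody and drug epitopes, then stain split aliquots alongside positive and negative cell lines, saving cells for RNA. Samples rich in tail-negative cells matter most. If only the extracellular antibody stains them, I'll sequence the transcript's tail-encoding region and try an antibody matched to the drug's site, revalidating the cutoff. If neither does, I'll suggest tissue testing where treatment is at stake.

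Our antibody stays for now, with its negatives reported as "cytoplasmic epitope not detected", and I'll order the second one today.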